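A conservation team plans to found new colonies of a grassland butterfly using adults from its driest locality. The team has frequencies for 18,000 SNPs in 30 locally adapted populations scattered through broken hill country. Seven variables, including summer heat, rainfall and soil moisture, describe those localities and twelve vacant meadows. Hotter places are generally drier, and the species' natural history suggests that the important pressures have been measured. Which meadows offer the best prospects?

**1. How should the team estimate SNP effects for a geometric genomic offset, and why?**

It should fit seven latent factor mixed models, each containing one standardized variable, with the number of factors chosen from a genetic PCA. Thirty populations give a joint model little information for dividing effects among correlated predictors. The resulting noise can make its rankings worse than simple environmental distance. Separate fits double-count shared effects, but that tends to cost less when the true drivers are included.

**2. How do seven fits produce one score per meadow?**

The coefficient vectors become the columns of an 18,000 by 7 matrix B. With d holding the source-to-meadow differences on the same standardized scale, the score is dᵀBᵀBd/18,000. Lower is better. Summing seven single-variable offsets would wrongly discard the off-diagonal terms of BᵀB.

**3. How far can the ranking be trusted?**

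The advantage of separate fitting is unconfirmed in the field, and scores are not establishment probabilities. The team should refit without each population, compare against squared Euclidean distance, and report disagreements as uncertainty.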